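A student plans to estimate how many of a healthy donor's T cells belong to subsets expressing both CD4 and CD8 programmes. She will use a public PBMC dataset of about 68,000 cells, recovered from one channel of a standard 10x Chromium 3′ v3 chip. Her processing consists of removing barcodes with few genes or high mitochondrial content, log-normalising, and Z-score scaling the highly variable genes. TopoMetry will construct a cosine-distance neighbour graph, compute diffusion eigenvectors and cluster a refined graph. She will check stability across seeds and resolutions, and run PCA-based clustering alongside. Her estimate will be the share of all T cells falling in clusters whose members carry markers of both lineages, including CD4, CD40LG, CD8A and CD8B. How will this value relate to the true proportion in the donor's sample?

Clustering treats each barcode as one cell, which is a fair approximation when droplets are sparsely loaded. A standard 3′ v3 channel is intended for up to about 10,000 recovered cells, with multiplets rising by roughly 0.8% per thousand. Recovering 68,000 from one channel implies, very roughly, 40–50% multiplets.

If CD4 and CD8 T cells make up about 40% and 20% of PBMCs, some 16% of doublets will pair the two. Including larger multiplets, this gives several thousand mixed barcodes, on the order of a tenth of apparent T cells. Genuine double-positive cells usually account for only about 1–3%.

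These barcodes have plenty of genes and normal mitochondrial content, so they pass her filters. They also share a real mixed profile, which can cluster stably across seeds, resolutions and both methods. Dropout and merging into neighbouring clusters will hide some, but are unlikely to offset such an excess.

Her value will most likely overestimate the true proportion, plausibly severalfold, and mainly measure CD4–CD8 multiplets. Elevated UMI counts, two distinct TCR identities where available, and resemblance to simulated doublets would support that diagnosis, but computational removal is unreliable at this loading. A credible estimate needs a normally loaded dataset with doublet removal, or singlet-gated flow cytometry.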